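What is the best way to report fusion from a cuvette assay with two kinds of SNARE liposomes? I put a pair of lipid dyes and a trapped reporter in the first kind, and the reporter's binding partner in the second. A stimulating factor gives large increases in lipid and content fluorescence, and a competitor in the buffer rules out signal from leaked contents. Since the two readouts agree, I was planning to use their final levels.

Those readouts can agree and still both depend on where you placed the probes. This is a particular concern for neuronal SNAREs stimulated by synaptotagmin-1 C2AB, and your competitor cannot detect it. For other systems, the size of the effect has to be measured.

Make a second pair in which every probe moves to the opposite kind of liposome while the SNAREs stay where they are. Use equal loading concentrations of the two content probes. Confirm comparable size, protein incorporation, lipid concentration and spectra, with and without detergent, between corresponding batches. Next, run the two pairs in parallel under every condition you intend to report, repeating with independently made liposomes.

Give the results for each labeling direction. When they coincide, your content signal supports fusion, although you still need a dye density calibration and content probe titrations to quantify it. When they diverge by more than your preparations normally do, state that the signals depend on labeling. Do not present either endpoint or the midpoint as the amount of fusion, since no standard correction exists.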